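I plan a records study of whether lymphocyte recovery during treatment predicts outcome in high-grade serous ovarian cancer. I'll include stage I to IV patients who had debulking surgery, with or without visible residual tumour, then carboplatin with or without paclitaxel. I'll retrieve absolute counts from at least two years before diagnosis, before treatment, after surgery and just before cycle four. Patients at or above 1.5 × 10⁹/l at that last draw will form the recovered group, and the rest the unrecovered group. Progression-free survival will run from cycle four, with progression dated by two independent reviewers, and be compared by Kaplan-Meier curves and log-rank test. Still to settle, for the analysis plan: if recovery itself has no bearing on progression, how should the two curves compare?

My first instinct is that an irrelevant variable should give overlapping curves, but that requires the groups to be otherwise alike in prognosis. Starting the clock at cycle four avoids crediting either group with time survived before classification, so I next ask who actually lands above 1.5 × 10⁹/l.

The rule does not require a fall followed by a rise. Someone whose count stays at 1.9 throughout is called recovered, while someone climbing from 0.7 to 1.4 is not. Advanced ovarian cancer, with its inflammation and poor nutrition, tends to depress lymphocyte counts, and carboplatin with or without paclitaxel often lowers them only modestly. I would therefore expect the recovered group to contain more women with early or completely resected disease whose counts never fell.

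Could that imbalance be large enough to matter? The threshold sits within the normal range, where modest shifts move many patients between groups, and the cohort spans enormous prognostic differences. Many stage I patients never relapse, whereas those with advanced residual disease commonly progress within one to two years. As a rough illustration, if two-year progression-free survival were 75% in favourable disease and 25% otherwise, groups containing 50% and 30% favourable cases would show 50% and 40% survival with no effect of recovery at all.

So I would expect the recovered curve to lie above the unrecovered curve even if recovery has no bearing on progression, and a large enough cohort could give a significant log-rank result. I would use the earlier counts to separate never-low, fell-and-recovered and persistently low patients, checking falls against each woman's prediagnosis baseline. The main comparison should be among those whose counts fell, using a Cox model from cycle four adjusted for stage, residual tumour, regimen, age and pretreatment count. Only that adjusted hazard ratio should be expected to approach one.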